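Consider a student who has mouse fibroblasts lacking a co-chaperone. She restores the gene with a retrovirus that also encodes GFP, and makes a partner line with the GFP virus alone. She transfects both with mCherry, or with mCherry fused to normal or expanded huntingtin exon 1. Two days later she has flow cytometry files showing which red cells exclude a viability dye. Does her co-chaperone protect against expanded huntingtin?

Most of us would divide survival with the expanded protein by survival with mCherry or the normal protein. But cells with poor protein quality control can die from expressing those too, especially once they carry a GFP vector. The denominator shrinks in just the vulnerable line, and the protection vanishes from the graph.

So have her include wells given transfection reagent and no DNA, gated the same way except for red fluorescence. She should check their raw viability, then calculate V(construct)/V(reagent only) within each line, where V is the viable fraction. Both controls get this treatment too.

Suppose mCherry scores 0.5 in the knockout and 1.0 in the rescue, while expanded huntingtin scores 0.4 and 0.8. Dividing by mCherry gives 0.8 twice and erases a twofold rescue.

She may divide by mCherry if it scores near one in both transduced lines. Otherwise she keeps the reagent baseline and plots all three constructs. Blaming the expansion still requires a gap between normal and expanded huntingtin. The evidence for such control toxicity is narrow, so measure it in your own cells.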